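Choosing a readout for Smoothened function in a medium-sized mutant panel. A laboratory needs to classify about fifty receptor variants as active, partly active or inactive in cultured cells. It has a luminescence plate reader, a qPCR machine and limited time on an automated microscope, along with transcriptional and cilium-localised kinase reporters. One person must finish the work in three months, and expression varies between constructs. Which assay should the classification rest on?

Base the classification on a Gli-responsive luciferase assay in Smo-null fibroblasts. It captures the whole pathway, has enough range to resolve partial activity, and lets one person repeat fifty variants comfortably in 96-well plates.

Co-transfect tagged Smoothened, the Gli firefly reporter and a Renilla control, starting at about 100 ng total DNA per well. Once cells are confluent, switch to 0.5% serum with vehicle, 100 nM SAG or Sonic hedgehog for 24 to 48 hours. Run triplicates on three separate days, with wild type, empty vector and constitutively active SmoM2 on every plate.

Expression is the main trap, because excess Smoothened signals without ligand and can hide partial defects. Titrate wild-type DNA first and choose a low dose that gives strong induction. Renilla only corrects for transfection, so measure receptor levels by blotting for the tag, and retest outliers at several DNA doses against the wild-type curve.

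Set thresholds after the pilot. Reasonable starting points are above 70% of the background-subtracted wild-type response for active, below 20% for inactive, and partly active in between. Flag raised basal activity and poor expression separately.

The other assays are better in supporting roles.

- Endogenous Gli1 qPCR is best for confirming borderline variants and a few from each class. Make it the primary assay if luciferase induction stays below roughly fivefold after optimisation.
- The ciliary kinase reporter is best for asking why a variant fails. It measures only one step and needs too much microscope time for the full panel, so reserve it, along with ciliary localisation, for about ten interesting variants. A transcriptionally inactive variant can still suppress a ciliary PKA reporter and so look active. Evidence on this is mixed, so check Gli1 in the same cells and report both readouts.

Allow three weeks for optimisation, five for screening and four for follow-up. If transient expression is too erratic, make stable pools by low-multiplicity lentiviral transduction and sort for matched expression. Keep the outer wells filled with medium only, as evaporation there can make a normal variant look intermediate.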